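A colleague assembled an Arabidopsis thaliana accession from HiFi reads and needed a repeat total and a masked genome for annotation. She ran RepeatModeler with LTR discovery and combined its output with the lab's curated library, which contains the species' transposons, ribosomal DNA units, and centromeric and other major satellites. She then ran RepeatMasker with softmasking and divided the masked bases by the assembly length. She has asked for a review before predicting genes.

A hasty review would call her total a serious underestimate and send her back for a separate tandem search. That objection applies when an assembly contains long satellite arrays that the library does not represent. RepeatModeler concentrates on interspersed elements, and RepeatMasker's own tandem search concentrates on short units, so in a poorly studied lineage those arrays can pass through both. The remedy there is to hardmask interspersed repeats, run Tandem Repeats Finder, and add its intervals to the total and the mask.

Her library, however, already contains this species' major satellites and ribosomal DNA units. RepeatMasker finds their arrays by similarity to those entries, just as it finds transposon copies, and the length limit of its built-in tandem search does not matter for them. The large arrays are therefore already counted and masked.

Her procedure is appropriate. She should report the masked fraction, counting each base once, record the library and software versions, and take the existing softmasked FASTA forward to gene prediction.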